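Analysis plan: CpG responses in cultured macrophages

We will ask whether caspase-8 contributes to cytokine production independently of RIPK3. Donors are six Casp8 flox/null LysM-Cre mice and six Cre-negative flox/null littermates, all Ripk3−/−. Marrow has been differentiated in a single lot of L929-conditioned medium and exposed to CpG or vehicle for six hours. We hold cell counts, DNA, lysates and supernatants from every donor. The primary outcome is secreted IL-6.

Every donor lacks RIPK3, so progenitors that lose caspase-8 early are protected from necroptosis.

With RIPK3 intact, this cross and medium would be a concern. A single excision could kill progenitors and enrich for undeleted cells. We would then use flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, which can yield deficient macrophages without rescue. Because that mechanism is unconfirmed and laboratories differ in their success, anyone adopting the recipe should first check yield and deletion.

Here that selective pressure is absent, and the question itself requires a Ripk3-deficient background. We will therefore analyze the existing cultures conventionally.

1. We will document deletion by routine PCR and immunoblot.
2. We will average replicate wells to give one value per mouse and treatment.
3. We will compare log IL-6 after CpG between genotypes with Welch's t-test, reporting the geometric mean ratio and its 95% confidence interval.
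4. We will report vehicle values and LDH release alongside it.

Conclusions will apply only to caspase-8 function in the absence of RIPK3.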